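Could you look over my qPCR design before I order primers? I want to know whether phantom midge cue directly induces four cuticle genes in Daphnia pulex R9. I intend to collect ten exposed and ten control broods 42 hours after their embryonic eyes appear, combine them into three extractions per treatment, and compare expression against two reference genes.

Extract every brood separately, and add primers for chitin synthase 1 (kkv) and neverland1 (nvd1), which increase before molting. At 42 hours, R9 broods sort into two expression groups, one low in both markers, and overall these differ more than cue and control do. Combined extractions would conceal a lopsided share of those groups, which could look like induction.

For each brood, subtract the mean reference Cq from each gene's Cq to get ΔCq. Plot kkv against nvd1, labeled by treatment.

If all broods have much the same values, do your usual comparison. If exposed and control values don't overlap at all, expression can't tell shifted timing from direct induction. Keep spare broods so you can try timing their molts first.

If values vary but the treatments overlap, try a correction borrowed from sequencing, whose benefit for qPCR is uncertain. Take the first principal component of the two marker ΔCq values as a score and fit `target ΔCq ~ score + treatment`. With distinct groups, stay inside one containing replicates of both treatments. Show each gene's plain, all-brood result next to the adjusted one.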